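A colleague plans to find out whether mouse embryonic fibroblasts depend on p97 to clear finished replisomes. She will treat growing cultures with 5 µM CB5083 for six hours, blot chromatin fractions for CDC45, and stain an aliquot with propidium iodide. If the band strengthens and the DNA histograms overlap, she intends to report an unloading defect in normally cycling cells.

Overlapping histograms cannot support the words "normally cycling." In asynchronous human cells, this regimen suppresses DNA synthesis and markedly delays S phase without visibly changing the histogram. Stalled forks probably supply part of the extra CDC45, and she should design the mouse experiment with that in mind.

She should mark parallel cultures with 10 µM EdU for 25 minutes, wash, and only then add inhibitor or solvent. Samples are needed immediately, at six hours, and when the solvent controls complete S phase. For labeled cells that have not divided, she should compute (mean DNA signal − G1 peak)/(G2 peak − G1 peak) and compare how much it grows in each arm. Other dishes should receive EdU for just the final 20 minutes, to measure incorporation per S-phase cell, along with a phospho-histone H3 stain to count mitoses.

If progression, incorporation, mitotic fraction and histogram all match the controls, excess CDC45 in G2 cells would support failed unloading. If the treated fibroblasts fall behind, she should report retention together with slowed replication and drop the claim of normal cycling.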